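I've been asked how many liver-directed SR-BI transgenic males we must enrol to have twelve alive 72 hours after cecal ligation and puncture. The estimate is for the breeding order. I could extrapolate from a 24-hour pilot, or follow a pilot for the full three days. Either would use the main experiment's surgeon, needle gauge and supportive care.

Severity notoriously varies between operators, but we'll have the same hands and protocol throughout. I pause longer over a liver that consumes extra circulating cholesterol, because other users of that supply can run short. In these mice the adrenals can be almost bare of lipid, probably for that reason, and an inadequate corticosterone response can cause deaths that get blamed on immunity.

That may well happen in my pilot. But it misleads only someone who is explaining the deaths, and I'm ordering mice. A loss from adrenal insufficiency reduces the count by one, just like any other.

I'll take the full three-day pilot under our usual care, since the first day would miss later deaths. I'll count humane endpoints as losses, divide twelve by the surviving fraction, and add a margin for sampling error.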